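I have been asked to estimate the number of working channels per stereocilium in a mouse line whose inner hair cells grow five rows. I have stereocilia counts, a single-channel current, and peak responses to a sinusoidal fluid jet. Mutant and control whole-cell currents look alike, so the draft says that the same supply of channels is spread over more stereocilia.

My channel count inherits any shortfall in that current. These bundles may be only partly recruited, and a stronger jet could tear their rows apart. Before dividing, I need new recordings with two identical, gentle bursts separated by a sustained push toward the tallest row. If the second peak-to-peak response divided by the first exceeds one, the apparent dilution may reflect understimulation. This approach has little validation, so I'll include pairs without the push. Then I'll divide the largest reproducible current by the single-channel current and stereocilia count, and call the result a minimum.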